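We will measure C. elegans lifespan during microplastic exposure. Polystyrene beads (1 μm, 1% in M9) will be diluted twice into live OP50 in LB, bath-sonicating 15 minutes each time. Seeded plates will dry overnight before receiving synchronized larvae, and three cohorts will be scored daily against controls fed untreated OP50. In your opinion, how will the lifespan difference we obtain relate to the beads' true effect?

The exposed worms receive food that has been sonicated as well as supplemented with beads, so the first consideration is whether sonication changes their diet. Worms generally live longer on dead OP50, and extensive killing could therefore hide some harm from the beads. That would require a lawn that was largely dead and stayed so. An ordinary bath, however, delivers much less concentrated energy than the probe used to lyse E. coli, and most cells should survive two 15-minute treatments unless the water becomes hot. The survivors are then plated in LB and have a night to grow. Even a loss of half the cells would be recovered in one doubling, so both groups should meet live, comparable lawns.

The bead stock also brings some M9 into the food. This is a benign buffer for both organisms, and after two dilutions its contribution is small beside the salts already in the agar. Any slight thinning of the inoculum is likewise absorbed by overnight growth.

Exposure could be lower than intended if the beads formed clumps too large to swallow. Most of the material would have to aggregate to abolish exposure, which is unlikely after dispersal in a dense bacterial suspension. Single 1 μm beads are about the size of the bacteria, remain on the agar surface with them and are readily eaten. Drying does concentrate them, so the dose is best reported as beads per plate alongside the starting concentration.

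The measured lifespan difference should therefore be a fair estimate, in direction and approximate size, of the true effect of these beads at this dose on live OP50. Sonication is unlikely to create or conceal an appreciable difference, and keeping the bath near room temperature is sufficient precaution.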